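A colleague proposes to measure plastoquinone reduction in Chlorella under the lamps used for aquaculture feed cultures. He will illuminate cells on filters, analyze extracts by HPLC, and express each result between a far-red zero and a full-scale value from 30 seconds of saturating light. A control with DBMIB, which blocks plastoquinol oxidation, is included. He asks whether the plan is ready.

It needs one more comparison. In one photoautotrophic, CO₂-supplemented Chlamydomonas strain on filters, five minutes of weak white light favoring photosystem II outdoes saturation, even saturation with DBMIB: roughly two-thirds of total plastoquinone ends up reduced, versus half. This isn't established for Chlorella.

He should split replicate cultures between saturation and his most reducing lamp exposure, equalizing handling time. Consistently higher lamp values would disqualify saturation as a maximum. He can first try putting F, reduced/total plastoquinone, ahead of 100 × (F − F_zero)/(F_full − F_zero). Either way, he should preserve results exceeding 100%.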